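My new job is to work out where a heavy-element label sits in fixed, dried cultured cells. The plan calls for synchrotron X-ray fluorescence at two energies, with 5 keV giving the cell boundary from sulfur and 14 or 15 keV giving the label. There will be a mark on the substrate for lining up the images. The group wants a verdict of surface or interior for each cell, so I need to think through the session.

What stands out is that boundary and label come from separate exposures, one of them at 5 keV. Cells can appear to shrink at that energy. This is known for HeLa cells on sapphire after glutaraldehyde fixation and hexamethyldisilazane drying, though its size and its reach into other preparations or energies are unsettled. If I took the boundary first, I might then map a smaller cell and call its surface label internal. The substrate mark wouldn't rescue me, since it only corrects displacement.

So the label goes first, at 14 keV if it's lead or 15 keV if it's krypton, and sulfur follows. That costs me almost nothing and produces usable maps. I can't claim it has been shown to beat the opposite order.

The boundary could still draw inward during the final scan, making internal label seem shallower. I'll use the briefest dwell that gives a clean edge and take on-stage photographs of every cell before and after, although neither precaution has been validated. Where size changes, I won't trust the overlay near the edge.

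Since labs don't all see the same thing, I need nine spare cells for a check at my real settings. Three get two 5 keV maps, three get the same total time at the label energy, and three neighbours get no beam. I'll compare their before-and-after photographs and the paired sulfur outlines.

Shrinkage mainly at 5 keV means keeping that scan last and cutting it down. Shrinkage in both scanned groups means cutting both scans and testing again. If the untouched neighbours contract too, I'll let the samples equilibrate on the stage and repeat the check. If all changes fall within measurement scatter, either order will do.

Unless I get that last outcome, every cell will have its 5 keV scan at the end.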